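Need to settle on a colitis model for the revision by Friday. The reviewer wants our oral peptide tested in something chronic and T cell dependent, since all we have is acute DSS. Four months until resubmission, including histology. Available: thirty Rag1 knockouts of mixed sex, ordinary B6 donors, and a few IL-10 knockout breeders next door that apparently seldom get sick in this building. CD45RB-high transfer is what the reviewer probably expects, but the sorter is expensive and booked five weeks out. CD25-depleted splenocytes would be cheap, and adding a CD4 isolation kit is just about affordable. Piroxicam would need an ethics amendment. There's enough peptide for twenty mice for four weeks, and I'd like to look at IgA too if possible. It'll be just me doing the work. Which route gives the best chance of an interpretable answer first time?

Buy the CD4 kit and transfer CD4+ CD25-negative cells. This is an accepted chronic, T cell dependent model that avoids the sorter wait and is better defined than depleted splenocytes.

Check for over 90% CD4 purity and under 1% CD25+, then give about 500,000 sex-matched cells intraperitoneally. Use twelve peptide, twelve vehicle and six untransferred mice, balanced by sex, weight and cage. Dose for four weeks from the first signs, usually weeks three to five, with blinded histology as the primary endpoint. That leaves about six weeks for analysis and writing.

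Those healthy IL-10 knockouts hint that disease may be slow in your building, so confirm rising fecal lipocalin-2 before spending peptide. Skip IgA here, since these recipients will have no B cells, and measure it in any stored DSS samples instead.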